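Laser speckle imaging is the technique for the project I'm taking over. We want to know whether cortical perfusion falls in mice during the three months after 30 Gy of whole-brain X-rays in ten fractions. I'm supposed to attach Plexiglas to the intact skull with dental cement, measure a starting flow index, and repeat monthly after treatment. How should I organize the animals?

I should implant after irradiation and take my reference values from separate, age-matched shams. Speckle contrast depends on the optical path as well as blood flow, and X-rays can impair a cemented Plexiglas window. That hasn't been systematically demonstrated or explained, but it could masquerade as altered perfusion, and windows on shams wouldn't share it.

Keeping individual starting values would mean first confirming that both irradiated and sham windows remain clear. Monthly group comparisons will suffice, so I'll schedule surgery after the course and track vessel sharpness, reflectance and clarity in both cohorts.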